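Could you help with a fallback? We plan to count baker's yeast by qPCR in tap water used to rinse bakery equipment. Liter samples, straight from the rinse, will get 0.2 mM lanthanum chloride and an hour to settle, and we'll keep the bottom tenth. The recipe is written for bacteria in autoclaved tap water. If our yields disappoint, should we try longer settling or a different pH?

Before changing either, notice that your recipe was developed on a heat-treated liquid and will be used on an untreated one. Sterilizing can alter chemistry as well as kill cells, so a method may owe its success to a preparation step that real samples never receive.

Your rinse water skips the autoclave, and your yeast could therefore stay in the nine tenths you discard. You would underestimate contamination, and perhaps blame the organism for being hard to collect. For yeast in rinse water this is only a suspicion, but it is cheap to test.

With bacteria, lanthanum flocculation that works in autoclaved tap water can give no enrichment in fresh water, probably because alkalinity is insufficient. Adjusting pH between 7 and 9 doesn't help, whereas bicarbonate greatly improves capture, by an amount that varies with species.

So try dissolving sodium bicarbonate to 20 mM (1.68 g per liter) before adding the 0.2 mM lanthanum. Run replicates at 0, 10 and 20 mM in actual rinse water spiked with your yeast, and measure its DNA in both phases. If the bottom tenth holds only about a tenth of the total, flocculation has failed. Aim for over 60%, and switch to membrane filtration if capture stays poor.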